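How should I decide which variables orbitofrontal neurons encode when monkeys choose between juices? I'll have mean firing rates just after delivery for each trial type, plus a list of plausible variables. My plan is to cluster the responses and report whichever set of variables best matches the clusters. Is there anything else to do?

Yes, choose the count separately. In such data, maximising adjusted mutual information (AMI) between clusters and variables, excluding two-cluster solutions, picks about half as many variables as regression, and different ones. The comparison isn't like-for-like, and the true count is unknown.

Your best bet is a working count from prior evidence or regression, adding variables while each explains at least another 5% of responses. If your claim depends on that number, first test both methods on realistic simulations with known variables. Then let AMI rank equal-sized subsets, and report every size's winner.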